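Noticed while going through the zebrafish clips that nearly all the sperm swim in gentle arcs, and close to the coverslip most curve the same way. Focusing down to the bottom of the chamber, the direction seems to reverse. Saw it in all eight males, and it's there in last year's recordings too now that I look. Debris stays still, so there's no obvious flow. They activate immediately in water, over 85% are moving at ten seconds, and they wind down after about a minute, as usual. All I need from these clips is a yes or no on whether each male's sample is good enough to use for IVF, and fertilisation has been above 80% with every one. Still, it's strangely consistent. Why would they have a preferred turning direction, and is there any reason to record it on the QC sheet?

This is normal behaviour for sperm swimming near a surface, and there's no reason to put it on the QC sheet. With over 85% moving at ten seconds and fertilisation above 80%, all eight males are a yes.

The arcs arise because the flagellar beat is slightly asymmetric, so each cell steers a little to one side. The beat also isn't perfectly flat, and its three-dimensional component has a handedness, probably rooted in the structure of the axoneme, which is built the same way in every cell. Swimming sperm tend to collect near surfaces, where the interaction between that beat and the wall makes most of them turn the same way relative to the glass. The exact mechanics vary between species, but circling at surfaces is well known, particularly in sea urchin sperm.

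The reversal comes from your viewpoint. Cells at the coverslip and cells on the chamber floor are making the same turn relative to their own surface, but you see one group from above and the other from below. A circle drawn clockwise on a window likewise runs anticlockwise to someone outside. Together with the stationary debris, that flip is good evidence for a surface effect, and shared physics explains why you see it in every male and in last year's clips.

Keep scoring prompt activation, percent motile at ten seconds and roughly how long movement lasts, with fertilisation rate as the final check. Count cells swimming in gentle arcs as normal progressive swimmers, and if you use software, don't let a straightness cutoff reject them. It also helps to focus at the same depth each time, because the proportion moving can look different at a surface than in the middle of the chamber. If others use the protocol, one line saying that curved paths near the glass are expected will save them wondering.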